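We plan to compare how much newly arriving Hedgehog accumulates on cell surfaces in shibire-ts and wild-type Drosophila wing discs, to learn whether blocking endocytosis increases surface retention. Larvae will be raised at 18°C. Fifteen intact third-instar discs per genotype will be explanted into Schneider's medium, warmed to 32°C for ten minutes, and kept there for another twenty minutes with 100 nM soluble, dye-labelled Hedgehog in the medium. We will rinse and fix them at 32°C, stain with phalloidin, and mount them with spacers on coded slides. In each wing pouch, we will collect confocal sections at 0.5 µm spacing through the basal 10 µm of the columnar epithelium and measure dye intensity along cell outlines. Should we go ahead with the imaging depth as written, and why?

The right depth depends on which surfaces your labelled Hedgehog can reach. The obvious worry is that a basal stack misses the apical surface, where some endogenous Hedgehog is released and internalized. In an intact disc, however, that surface faces a closed lumen beneath the peripodial epithelium, and septate junctions restrict passage between cells. Protein added to the medium should reach the columnar cells from the basal side and then enter the lateral spaces. Apical delivery would largely require transcytosis, which shibire itself should block, so an apical comparison would confuse delivery with retention.

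Could the basement membrane stop it first? That matrix may bind some, but it is generally permeable to proteins as small as soluble Hedgehog. Your phalloidin outlines and optical sections should distinguish lateral cell borders from the sheet beneath them, while the spacers limit compression.

Could the protein move beyond your stack? Some may diffuse farther up the lateral spaces in twenty minutes, but you are comparing intensity in the same region of both genotypes, so you do not need to capture it all. Recovery of endocytosis before fixation is also unlikely, because you establish the block beforehand and stay at 32°C through rinsing and fixing.

Finally, wild-type endosomes close to the membrane could be counted as surface signal in these narrow cells. That would tend to shrink the predicted increase, and imaging deeper would not resolve it.

Go ahead with the basal 10 µm as written, because it samples the surfaces that newly arriving Hedgehog meets first. I am confident in that depth. I expect brighter outlines and fewer internal puncta in shibire discs, though less certainly, since this depends on how much bound Hedgehog is normally internalized within twenty minutes.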